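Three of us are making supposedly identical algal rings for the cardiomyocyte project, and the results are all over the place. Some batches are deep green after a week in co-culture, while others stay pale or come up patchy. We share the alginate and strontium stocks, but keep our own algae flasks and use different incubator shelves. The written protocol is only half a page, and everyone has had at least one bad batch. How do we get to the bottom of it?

The separate algae flasks are my first suspect. Everyone has had a failure, which fits cultures being harvested at different ages better than one person's technique. In order, I'd tackle these:

- Starting cultures that are old or sparse give pale rings. Share one culture, split it on a fixed schedule, harvest in log phase and count the cells. Check for contamination under the microscope.
- Handling after crosslinking may vary. Scenedesmus moved straight from strontium into RPMI-based medium can look normal, then die over days. Submerge rings immediately in ammonium-free TRIS-phosphate algal medium for a timed five minutes, since a quick rinse helps little. Other strains and media may differ, so check against a few unsoaked rings.
- Shelves can differ considerably in light and heat. Measure both at plate level with the lamps on, then mark one position and avoid stacking plates.
- Clumping or settling gives patchiness. Resuspend the pellet fully before adding alginate, then make the rings promptly and time the strontium step.

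To separate them, have each person make soaked rings from all three flasks on one day, then spread each batch across the three shelves. Duplicates make 54 rings, which you can run in co-culture medium without cardiomyocytes. Photograph them on days zero and seven under identical lighting, and see whether failure follows flask, shelf or maker. Uneven cells under the microscope on day zero point to mixing.

If they all grow well, unsoaked rings included, look at cardiomyocyte density, feeding and antibiotics in the bad runs. Either way, put actual numbers into the protocol, and keep an algae-only ring alongside every future batch so the next failure is easier to trace.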